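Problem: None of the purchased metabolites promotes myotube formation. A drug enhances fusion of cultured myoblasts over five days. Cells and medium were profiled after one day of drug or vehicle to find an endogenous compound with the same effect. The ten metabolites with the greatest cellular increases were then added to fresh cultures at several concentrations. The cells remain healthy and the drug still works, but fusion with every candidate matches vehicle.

Likely cause: The shortlist favored large responses, many of which are unrelated to fusion. It also omitted decreases, although an active metabolite can fall in cells as they release it.

Remedy: Before buying more, find a drug with the same known target or a similar structure that does not enhance fusion. Verify that it reaches its target, or the comparison will mislead. Profile baseline, vehicle and both drugs together, before fusion begins.

Remove medium ingredients and changes shared with vehicle, keeping both rises and falls. Using ANOVA with Tukey's test, put first the metabolites for which the active drug differs from both controls and the inactive drug resembles vehicle. Other differences between the drugs come next, and shared responses last.

Integrate each candidate in the raw medium files by mass and retention time, with no intensity threshold. Promote any that rise, without rejecting undetected ones. Test those exact molecules across doses for fusion and viability, since close relatives may be inactive.

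Caution: Support for this approach is limited, and decreases may just reflect consumption or reduced synthesis. Trace labeled precursors and exclude leakage before claiming secretion.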